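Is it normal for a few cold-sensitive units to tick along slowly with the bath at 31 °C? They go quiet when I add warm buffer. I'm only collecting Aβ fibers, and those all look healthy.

Yes, that's normal. Cold thermoreceptors often fire steadily at 31 °C, and going quiet on warming is their characteristic response. With your Aβ fibers looking healthy, there is nothing to fix. If a cold unit shares a filament with one you want, separate them by spike shape or split the filament further so its spikes stay out of your counts.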